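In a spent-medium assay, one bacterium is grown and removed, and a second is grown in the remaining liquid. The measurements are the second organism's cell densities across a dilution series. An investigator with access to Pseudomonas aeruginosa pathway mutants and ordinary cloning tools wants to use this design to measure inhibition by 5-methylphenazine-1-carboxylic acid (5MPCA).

The amount harvested equals production minus loss. Disrupting Pseudomonas phzS removes one route of loss, but guarantees neither continued production nor stability, and little 5MPCA may remain. Hence, use E. coli expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. Yield depends on plasmid retention, so grow it at 30 °C under selection the target tolerates. Activity also rises with reduction, so supplement producer and control filtrates with 5 mM dithiothreitol immediately before assaying. Evidence across laboratories is mixed, so establish by LC-MS that your harvest contains 5MPCA.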